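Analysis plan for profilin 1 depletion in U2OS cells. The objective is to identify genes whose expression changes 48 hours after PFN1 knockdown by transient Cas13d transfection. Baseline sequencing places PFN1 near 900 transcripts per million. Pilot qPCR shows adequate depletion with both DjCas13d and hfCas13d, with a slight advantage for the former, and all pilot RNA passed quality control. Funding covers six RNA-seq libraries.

Enzyme selection will follow target abundance. PFN1 lies within the top 5% of transcripts, so we will use hfCas13d. Abundant targets activate extensive bystander cleavage by DjCas13d, which can misregulate hundreds of genes without visibly harming rRNA. Broadly equal depletion with far fewer such changes is expected from hfCas13d. Neither the quality scores nor the small qPCR advantage will influence this choice. Non-targeting controls could not remove the artifact, because they do not activate the enzyme.

Since experience is inconsistent between laboratories, we will verify the choice before sequencing. For each enzyme, we will divide the fluorescence of an untargeted reporter under the PFN1 guide by that under a non-targeting guide at 48 hours. A reproducible ratio below one will flag possible collateral activity, and a normal ratio will not count as proof of specificity.

The primary contrast will compare three targeting with three non-targeting hfCas13d libraries. We will inspect reporter and Cas13d transcript counts for decreases in targeted samples. Principal findings will be attributed to PFN1 only after confirmation by CRISPR interference.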